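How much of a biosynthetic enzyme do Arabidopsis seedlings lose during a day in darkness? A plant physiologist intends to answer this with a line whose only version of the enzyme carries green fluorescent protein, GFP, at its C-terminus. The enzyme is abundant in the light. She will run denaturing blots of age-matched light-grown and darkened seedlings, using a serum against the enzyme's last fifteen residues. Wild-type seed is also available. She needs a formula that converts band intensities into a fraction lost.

Start with what produces a band. Within the linear range, and after correcting for background and loading, the signal is S = k × P. Here P is the amount of protein, and k describes how well the antibody reports that particular form of it.

For the same fusion on one blot, S(dark) / S(light) = [k × P(dark)] / [k × P(light)]. The factor k cancels, giving fraction lost = 1 − S(dark) / S(light).

That cancellation is useful only if k is large enough to give a measurable band. A strong wild-type band cannot establish this, because it reports k for the untagged enzyme. The two can differ sharply: on denaturing Plasmodium falciparum blots, serum against the short tail of the protein MTRAP detects the native form but misses a fusion with the degradation tag DDtm on that tail. Whether GFP does this to the plant serum is an open question. If so, the lanes would be blank with the enzyme still present, and their ratio would be noise.

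The procedure follows from this requirement.

1. Run light-grown wild-type and tagged extracts on replicate blots. Probe one with the serum and one with anti-GFP.
2. Confirm that the serum detects the wild-type enzyme. Look for a band about 27 kDa heavier that occurs only in tagged plants.
3. If both antibodies reveal it, choose either. If only anti-GFP does, choose anti-GFP. If only the serum does, confirm its identity with another independent antibody. If neither does, test anti-GFP on a positive control, then check integration and expression.
4. If tagged plants show a native-sized band, investigate cleavage or untagged enzyme, since that band does not establish recognition of the fusion.
5. Dilute light-grown tagged extract to find the linear range and detection limit.

Then apply the formula to light and dark tagged samples with the chosen antibody. If the dark band is undetectable, report the minimum loss that the detection limit supports.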